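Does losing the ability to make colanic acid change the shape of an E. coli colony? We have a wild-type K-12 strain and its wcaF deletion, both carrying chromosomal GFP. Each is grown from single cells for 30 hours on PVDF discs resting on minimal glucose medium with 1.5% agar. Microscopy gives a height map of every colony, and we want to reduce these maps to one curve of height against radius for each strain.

Write height at radius r and angle θ as h(r, θ) = g(r) + m(r, θ), where g comes from growth and m from cell movement.

Setting m = 0 assumes that hard agar immobilizes cells. However, flagella still work atop the filter, distorting each colony differently.

Angular averaging gives g(r) + ⟨m⟩(r). Outward movement does not cancel, so the second term can mask the mutation's effect.

Therefore, remove flagellar movement physically. Compare ΔfliC with ΔfliC ΔwcaF, leaving adhesin genes intact. The improvement is unquantified, so confirm symmetry and replicate agreement at 24 hours before averaging.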